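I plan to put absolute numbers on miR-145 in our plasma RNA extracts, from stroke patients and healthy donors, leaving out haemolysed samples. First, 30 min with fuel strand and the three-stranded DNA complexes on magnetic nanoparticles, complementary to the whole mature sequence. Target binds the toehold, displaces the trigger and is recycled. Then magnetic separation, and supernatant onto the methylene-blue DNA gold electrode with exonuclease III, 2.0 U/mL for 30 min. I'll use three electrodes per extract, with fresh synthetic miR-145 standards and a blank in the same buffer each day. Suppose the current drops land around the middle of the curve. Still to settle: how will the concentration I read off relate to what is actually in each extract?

What the electrode reports is released trigger, so I need to ask whether anything in an extract releases it, or changes its effect, differently from synthetic miR-145.

Other RNAs are my first thought, since they greatly outnumber the target and recycling would amplify a false start. But an impostor must bind the toehold, migrate through the duplex and then be released by fuel. A chance toehold match will usually fall off, and even a few mismatches slow displacement by orders of magnitude. miR-145 has no abundant, nearly identical relative. To matter at mid-curve, background RNA would have to rival the target's turnover within 30 minutes, which seems unlikely. Fuel-driven leak also occurs in the daily blank and standards, so calibration covers it.

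What about molecules that really contain the sequence? The precursor holds it in a hairpin and should be scarce in plasma. End variants of mature miR-145 will count, although those trimmed at the toehold end may react more slowly. I'd therefore regard the result as mature miR-145 in equivalents of the synthetic standard.

Then there is carryover, because the supernatant takes soluble contaminants to the electrode. Guanidinium or ethanol could slow exonuclease III, shrinking the current drop and making me read low. Properly washed extracts should contain too little to matter much, and the plasma proteins that foul gold have been removed. A known spike into a few patient and donor extracts would measure any remaining bias.

I expect the concentration read from the curve, corrected for dilution into the reaction, to approximate what is in each extract without a large systematic offset. Mid-curve readings avoid both leak and saturation. If the calibration is logarithmic, I'd convert the three-electrode scatter into a fold uncertainty, since small current differences can mean tens of percent. The number applies to the extract; converting it to plasma concentration also requires the volumes and extraction recovery.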